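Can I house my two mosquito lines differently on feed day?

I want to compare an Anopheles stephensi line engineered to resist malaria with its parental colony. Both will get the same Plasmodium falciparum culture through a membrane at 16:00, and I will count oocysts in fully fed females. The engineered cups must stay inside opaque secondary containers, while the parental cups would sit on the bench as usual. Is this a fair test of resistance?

Put the parental cups in identical opaque containers, and match lighting and covers before, during and after the feed. Spread both lines across any shelves you use.

In Anopheles coluzzii, dark enclosure through those stages gives more infected females and more P. falciparum oocysts than standard lighting, even with the same feeding time and no detectable difference in meal size. Your present comparison is confounded, and boxing only the engineered line could conceal real resistance.

Follow-up: Is that sure to work in stephensi?

You can rely on matching to remove the housing difference between your lines. You cannot count on darkness to raise their infection, because that is known for one coluzzii colony and one parasite strain fed in the afternoon. To see whether it applies to yours, divide an untreated parental cohort between dark enclosure and normal lighting, feed both simultaneously from one culture, and compare the proportion infected and oocyst counts within each of several feeds. Whatever that shows, house both lines alike for the resistance test.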